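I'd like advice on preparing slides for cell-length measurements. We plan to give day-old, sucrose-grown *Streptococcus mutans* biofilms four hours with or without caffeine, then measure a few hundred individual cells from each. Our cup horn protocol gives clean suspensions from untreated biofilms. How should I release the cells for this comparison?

Test your protocol on about three biofilms from each group, checking microscopically for aggregates and surface residue. Caffeine can leave treated biofilms in large clumps after sonication that fully disperses controls. That is established in one *irvR*-overexpressing strain, so yours needs checking.

If both groups come out clean, change nothing. Otherwise, start by trying progressively longer sonication, with imaging and plating of both groups to catch damage. Use the shortest setting that separates the most resistant samples without reducing viability on every sample. If nothing qualifies, switch to imaging intact biofilms.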